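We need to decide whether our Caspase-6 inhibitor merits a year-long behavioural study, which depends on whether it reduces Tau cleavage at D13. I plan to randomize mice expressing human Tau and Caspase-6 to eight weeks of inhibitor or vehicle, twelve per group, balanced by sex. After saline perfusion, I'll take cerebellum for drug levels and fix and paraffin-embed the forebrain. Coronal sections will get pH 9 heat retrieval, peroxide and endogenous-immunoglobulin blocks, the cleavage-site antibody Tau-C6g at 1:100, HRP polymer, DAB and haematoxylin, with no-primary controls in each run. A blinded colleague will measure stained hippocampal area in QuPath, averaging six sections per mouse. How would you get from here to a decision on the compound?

A year of work will rest on brown hippocampal area, so I want to know what could produce it. Blood, endogenous peroxidase and mouse immunoglobulin are candidates, but perfusion, the blocks and the no-primary sections address them. Cerebellar drug levels are a reasonable guide to brain exposure, although they cannot show that the enzyme was inhibited.

That leaves whatever Tau-C6g itself binds. A cleavage-site antibody must distinguish a newly exposed end from the same residues within intact Tau, which is probably far more abundant in these mice. Even weak recognition of intact Tau, or of another protein exposed by heat retrieval, could dominate the staining. Omitting the primary removes both wanted and unwanted antibody binding, so those sections would be blank either way. Nothing described establishes specificity under your conditions.

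The error could run in either direction. Unrelated staining could stay constant and conceal an effective inhibitor, while a drug that lowered Tau abundance could appear to block cleavage. Peptide competition would not settle this, because occupying the antibody's binding site also suppresses cross-reactions. Tau-null brain would expose binding to other proteins, but not to intact Tau. The most useful negative retains human Tau while lacking the cleavage.

Before dosing, I would validate the exact staining protocol on your model alongside human-Tau brain lacking Caspase-6, with identically embedded cell pellets expressing uncleavable Tau or Tau beginning at residue 14. If staining does not follow cleavage, I would replace the assay before judging the compound. I would also stain adjacent study sections for total human Tau, using an epitope away from the cut. With those two precautions, I would advance the compound if brain exposure is adequate and cleavage staining falls substantially without a matching fall in total Tau. I cannot say the antibody is faulty, but I'm confident the present controls would miss it if it were.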